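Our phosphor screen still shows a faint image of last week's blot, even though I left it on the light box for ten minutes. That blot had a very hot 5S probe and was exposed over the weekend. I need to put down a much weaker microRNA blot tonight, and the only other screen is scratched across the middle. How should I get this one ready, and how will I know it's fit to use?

Erase it for another 30 to 60 minutes on a bright white light box, with the phosphor side fully lit. Ten minutes is often too short after a saturating exposure.

- Scan it straight afterwards at tonight's sensitivity, with the contrast turned up. If the ghost is fading, erase again.
- Leave it in the empty cassette for an hour or two and rescan. It's fit to use if the old band positions match the surrounding background.
- If signal builds up, check the screen and cassette for contamination with a survey meter, and clean with the manufacturer's recommended cleaner.

Erase once more just before exposing, and wrap the blot well. If the ghost persists, place your microRNA region well away from it, or use an undamaged half of the scratched screen.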